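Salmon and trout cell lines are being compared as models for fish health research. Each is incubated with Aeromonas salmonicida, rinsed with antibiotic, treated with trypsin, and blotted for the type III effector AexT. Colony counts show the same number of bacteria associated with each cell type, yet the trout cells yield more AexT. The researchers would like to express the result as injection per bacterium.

Start from what trypsin leaves behind. Anything enclosed by the host membrane survives, so

band = surface-injected AexT + AexT held in or released by internal bacteria.

The proposed denominator is

colonies = external bacteria + internal bacteria.

Moving a bacterium inside leaves the second sum unchanged but shelters its AexT. Band divided by colonies can therefore rise with no change in injection. Dividing by external bacteria alone still leaves internal AexT in the numerator.

The populations must therefore be counted apart. On slides infected identically, plus a set taken before rounding, antibody-label outside bacteria, then fix, permeabilize, and label all bacteria in a different color. Singly labeled bacteria are internal. Score around 150 cells per condition across independent infections, repeating for each strain or treatment.

Now compare trout-to-salmon ratios for the band and both counts. If the band follows internal counts, report greater cell-associated AexT with greater uptake, without excluding extra injection. If uptake is similar or negligible, injection remains a fair explanation. Evidence for this effect is sparse and comes from another species, so check whether equalizing uptake equalizes the bands.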